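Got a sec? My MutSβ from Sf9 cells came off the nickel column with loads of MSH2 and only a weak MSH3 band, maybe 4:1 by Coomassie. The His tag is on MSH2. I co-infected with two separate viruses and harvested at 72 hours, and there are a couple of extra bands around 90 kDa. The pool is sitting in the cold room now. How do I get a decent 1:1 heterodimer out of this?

You've probably got excess free MSH2, which the tag captures along with the heterodimer. Run the pool over heparin today, since the 90 kDa bands could be clipped MSH3. Add protease inhibitors, dilute to about 100 mM KCl and elute with a gradient to 700 mM. Free MSH2 should come off before MutSβ. Pool only the 1:1 fractions, and polish on Mono Q or Superdex 200 if needed.

An MSH3 blot of lysate, pellet and pool will help distinguish clipping from poor expression or insolubility.

Next time, harvest at 48 to 60 hours and try two to four times more MSH3 virus than MSH2 virus. If that falls short, use one dual-expression virus and move the tag to MSH3, so the column selects for heterodimer.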